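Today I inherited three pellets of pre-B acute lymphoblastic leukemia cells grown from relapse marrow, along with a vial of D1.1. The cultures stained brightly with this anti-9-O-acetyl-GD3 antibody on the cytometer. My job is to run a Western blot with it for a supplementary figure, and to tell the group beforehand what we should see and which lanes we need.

Plan for many bands, and reserve material to identify them. That is what I will tell the group. Predicting an empty membrane because GD3 is a small lipid overlooks similar sugars on proteins, where detectable O-acetylation survives the gel and transfer. I expect signals near 100 kDa, attributed to sialylated nucleolin, and near 75 kDa, although those sizes rest mostly on one patient-derived line.

I will lyse in 1% Triton X-100 at pH 7.4, capture on Cancer antennarius lectin with 50 mM calcium chloride, and elute with 200 mM citrate. My lanes will be input, flow-through, eluate and sialidase-digested eluate, duplicated for D1.1 and anti-nucleolin. Many reactive proteins will probably escape capture, so I cannot call them all O-acetylated.

Sialidase should remove the 100 kDa band and move nucleolin to roughly 75 kDa. A lingering D1.1 doublet there could mean resistant sialic acids or binding independent of them. I will also blot immunoprecipitated nucleolin, because the D1.1 assignment is indirect. Our cytometry caption must not credit the brightness to ganglioside alone.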